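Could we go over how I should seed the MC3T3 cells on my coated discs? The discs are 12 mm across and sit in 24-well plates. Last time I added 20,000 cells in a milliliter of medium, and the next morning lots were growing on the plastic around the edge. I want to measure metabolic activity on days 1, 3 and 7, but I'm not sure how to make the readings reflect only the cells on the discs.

Seed in a small droplet, then move the discs to a fresh plate before every assay. A 12 mm disc covers only about 60 percent of the well, so cells on the plastic were to be expected.

Prewet the sterile discs in medium, drain them, and place them in dry wells, ideally untreated plastic. Pipette 10,000 cells in about 60 µL onto each, which is close to your previous density. Let them attach for two hours in the incubator, with PBS in spare wells to limit evaporation, then gently add 1 mL of medium down the wall. If the coating is so wettable that the drop runs off, try 30 to 40 µL, or keep your original method and rely on the transfer.

On days 1, 3 and 7, lift the discs by their edges into new wells containing 500 µL of medium with 10 percent alamarBlue. Incubate for about two hours, keeping the time identical throughout, then read 100 µL aliquots in a black plate at 560 nm excitation and 590 nm emission. Rinse and refeed, and you can follow the same discs all week. CCK-8 works similarly if you only have absorbance.

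Use at least three discs per coating, and subtract a cell-free coated disc as the blank, since coatings can affect the dye.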